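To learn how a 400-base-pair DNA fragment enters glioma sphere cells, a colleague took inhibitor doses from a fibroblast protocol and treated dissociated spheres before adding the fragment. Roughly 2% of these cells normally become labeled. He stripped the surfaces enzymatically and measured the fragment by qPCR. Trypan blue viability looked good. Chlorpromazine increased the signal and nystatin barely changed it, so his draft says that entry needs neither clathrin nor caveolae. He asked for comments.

When a bulk signal comes from a few cells, an inhibitor has only those few to inhibit, yet it has the whole population to injure. DNA admitted through injured membranes can survive surface stripping and raise the reading manyfold. Neither of his exclusions is therefore safe.

He can see the scale from R ≈ r + kd/f. R is treated signal over control, r is the surviving proportion of true uptake, d is the fraction made leaky, f is the fraction naturally taking up DNA, and k is a leaky cell's DNA load relative to theirs. If k is 1 and f is 0.02, complete inhibition with 2% leakage looks like no effect. Such a culture would easily pass his viability check.

I recommend repeating the work as follows.

1. Establish f using fluorescent fragment, protease stripping and confocal confirmation of entry.
2. Run dose series of several drugs for each route, with nystatin and cytochalasin D among them. A drug that fibroblasts tolerate may injure glioma cells.
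3. Count and inspect labeled cells at every dose. More positive cells, or fluorescence across unrelated channels, points to injury.
4. Add a membrane-impermeant dye alongside the DNA. Take d from the increase in dye-positive cells and k from relative probe brightness. This step matters most: to detect a halving, kd/f must be well below 0.5, which here means leakage well below 1% if k is 1.
5. At qualifying doses, apply DNase followed by proteinase K, and normalize the fragment to a genomic locus. If no dose qualifies, switch drugs or sort intact cells first.
6. Set the qPCR beside the counts, because labeling need not track entry. Name a route only after independent inhibitors repeatedly reduce internal DNA.

The damage explanation rests mainly on cytology in few cell models, and the equation, dye and sorting safeguards are unvalidated. He can check whether the extra probe lies in dye-positive cells. For now, both pathways remain untested.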